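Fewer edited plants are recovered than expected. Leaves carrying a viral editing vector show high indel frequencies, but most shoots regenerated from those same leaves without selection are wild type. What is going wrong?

Most likely, the shoots are coming from the cells the virus missed. Infection is patchy, and heavily infected cells often seem to regenerate poorly, so without selection a healthy, unedited minority can supply most of the shoots. A bulk leaf assay may also overstate editing in the cells near veins and cut edges that actually regenerate.

Two other causes are worth checking. The edit itself may impair regeneration, which is plausible if the target affects growth or hormone signalling. Alternatively, chimeric shoots may be scored as wild type, since Sanger sequencing easily misses alleles below about 10 percent.

To separate these, amplicon sequence the starting explants, three-week callus and a few apparently wild-type shoots, and test for virus by RT-PCR. Falling indel frequencies and virus-free shoots suggest escapes. Low-level edits in shoots indicate chimeras, which another regeneration round can resolve. If a guide against a neutral gene gives plenty of edited shoots, or your survivors carry mostly in-frame alleles, suspect the target and aim for heterozygotes.

Next time, cut small explants from strongly infected, still green systemic tissue, and assay the adjacent piece. Compare two harvest dates, and try an antiviral on a subset of plates, as any benefit depends on the vector. Keep the slow shoots, because the first and strongest are often escapes. With eggplant mottled dwarf virus in tobacco, plan for an edited fraction of roughly half the leaf indel frequency, and fewer full knockouts. For other systems, size the batch from your own recovery rate. If recovery stays low, regenerate more and screen in pools of five by amplicon sequencing.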